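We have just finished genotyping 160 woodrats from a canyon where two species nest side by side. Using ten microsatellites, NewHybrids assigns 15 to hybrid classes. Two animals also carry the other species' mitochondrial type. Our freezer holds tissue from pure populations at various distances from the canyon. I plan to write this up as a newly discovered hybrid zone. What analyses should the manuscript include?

Genotypes like yours arise as repeats are gained and lost, which lets isolated species arrive at matching allele sizes. Given ten loci, NewHybrids can read such matches as hybrid ancestry in roughly one pure animal in ten. Your manuscript must therefore show that the zone exists.

Lead with an error estimate, since that rough rate has had little testing across species. Use near and distant references to simulate parentals, F1s, F2s and backcrosses, and process them like the canyon data. With f as the proportion of parentals misidentified as hybrids, 15 must exceed 160 × f by more than its uncertainty.

Next, report which calls withstand subsampling, removal of references, and Structure at K = 2. Structure misses some hybrids, so disagreement leaves a call open.

Then type the candidates and references at thousands of SNPs and look for intermediate ancestry. The mitochondrial mismatches cannot replace this, because they may reflect ancient exchange. Write "putative hybrids" until you have confirmation. If admixture is absent, your paper instead supports strong isolation between close neighbors.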